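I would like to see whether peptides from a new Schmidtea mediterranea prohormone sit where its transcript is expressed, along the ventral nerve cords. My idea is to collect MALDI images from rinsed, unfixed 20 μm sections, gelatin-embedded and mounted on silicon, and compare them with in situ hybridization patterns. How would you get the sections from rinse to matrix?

The usual first choice is nitrogen or a desiccator, but both crack these sections, and your comparison needs the anatomy. Use supercritical CO₂ drying, which minimizes cracking as far as unquantified visual comparison can tell. Submerge the rinsed sections in isopropanol in the dryer, exchange it for liquid CO₂, and hold above 1200 psi and 31 °C for 4 min. Bleed slowly to 550 psi before venting. Preparation may remove or shift some peptide, so don't call a faint region a mismatch. Dry supercritically, and compare patterns where the cords are intact.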